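A hasty reader would call a fly gene essential if both silencing it and cutting it in body tissues left adults immobile. Yet flies inheriting no working copy can be normal. So many insults sicken flies that the two methods possibly produce separate artifacts with the same appearance.

Yeast offers a similar trap. Bursting, sensitivity to a drug that attacks the cell wall, and persistent stress signalling all seem to show a flimsy wall. However, each registers only strain, and trapped glycerol can cause all three, probably by raising internal pressure. In yeast, and possibly in flies, the tests concur because they are open to the same misreading.

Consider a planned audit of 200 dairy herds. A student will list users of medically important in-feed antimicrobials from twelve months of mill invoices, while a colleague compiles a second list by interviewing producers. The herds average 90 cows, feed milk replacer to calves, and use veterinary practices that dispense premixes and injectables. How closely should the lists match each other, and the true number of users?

These are separate questions, since any case invisible to both methods leaves their agreement intact. A sick fly has more than one explanation, and so does a herd absent from both lists. It may use nothing, or it may have bought a veterinary premix that bypassed the mill and went unmentioned at interview. Here the error is one of omission, so the remedy is to search further.

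Expect close, even perfect, agreement on a count that is too low, perhaps by half, though the size is poorly established. The student should label it a minimum, then gather prescriptions and sales from every practice serving the herds. Each prescription should be assigned to a mill delivery, a veterinary sale or no purchase, and the veterinary buyers added to the count.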